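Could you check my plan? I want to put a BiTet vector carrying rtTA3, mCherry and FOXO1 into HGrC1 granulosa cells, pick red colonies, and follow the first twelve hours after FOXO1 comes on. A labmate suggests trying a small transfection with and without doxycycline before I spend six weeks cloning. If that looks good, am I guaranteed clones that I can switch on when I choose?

No, but do it, or you could spend those weeks on clones with no off state. HGrC1 was immortalized with Tet-Off, and its BiTet clones can express without added doxycycline. Leftover tTA activator is the likely reason, though picking fluorescent colonies may favor leaky integrants.

Run both conditions in tetracycline-free serum and inspect untreated expression before normalizing. If it is low and induction is strong, proceed, but confirm that every clone is off, since integration site may matter. If it is high, try a tTA-free host or a cumate switch first.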